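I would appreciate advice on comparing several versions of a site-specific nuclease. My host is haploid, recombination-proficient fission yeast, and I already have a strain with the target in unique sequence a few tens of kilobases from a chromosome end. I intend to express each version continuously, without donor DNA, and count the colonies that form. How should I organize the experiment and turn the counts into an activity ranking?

Establish that a break at your site kills before you count anything. Cells can discard a dispensable tip and degrade the broken chromosome inward, even for about 20 kb, until a repeat is exposed. That repeat recombines with another copy in the same orientation relative to its telomere and acquires a new end. Because the target is deleted, an excellent nuclease can leave almost every cell alive. I would proceed as follows.

1. Inspect the map. If no essential gene lies between the target and the telomere, look inward as far as the first essential gene for repeats shared with chromosome ends. Unique flanks give no assurance.
2. Pilot an active and an inactive enzyme. Plate the cells, and measure cutting in the first hours by Southern blot or quantitative PCR across the site, normalized to an uncut locus. Good cutting with normal plating means you need another site or readout.
3. Preferably, rebuild the reporter internally, for example at lys1. Require essential genes on both sides and no nearby flanking direct repeats, and verify killing. Calculate survival as (induced/uninduced colony-forming units) divided by that ratio in a no-site control. Rank the lowest survival first.
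4. If you keep your strain, put a marker between the target and the telomere. Induce without marker selection, recover colonies on noninducing medium and replica-plate. Rank by the fraction losing the marker minus uninduced background. Use PCR to distinguish loss from silencing, and check this unvalidated ranking against measured cutting.
5. Reduce induction time or strength if the versions saturate the readout.
6. Before attributing survivors to weak cutting or mutated targets, map several by PCR tens of kilobases inward and sequence their junctions.

The direct evidence comes from one end of chromosome II. Rescue is plausible at other ends of chromosomes I and II, but do not assume it for chromosome III. Your pilot will show what applies.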